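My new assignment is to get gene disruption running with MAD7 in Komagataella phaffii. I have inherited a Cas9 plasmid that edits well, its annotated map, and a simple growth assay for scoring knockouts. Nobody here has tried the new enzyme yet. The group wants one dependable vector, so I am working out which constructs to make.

My first instinct is to exchange the nuclease and keep everything else. However, that would retain the SV40 nuclear localization signal, which can cost MAD7 tenfold or more in this yeast. I will start with human-codon MAD7 carrying one C-terminal signal from the host's Set7 protein. Because signal and codons interact, I will test Set7 against SV40 on several coding sequences, recording disruption and transformant yield. Recoding for the host is no safe fallback, as it often wipes out editing. Support for Set7 is narrow, so I will verify my choice at additional loci.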